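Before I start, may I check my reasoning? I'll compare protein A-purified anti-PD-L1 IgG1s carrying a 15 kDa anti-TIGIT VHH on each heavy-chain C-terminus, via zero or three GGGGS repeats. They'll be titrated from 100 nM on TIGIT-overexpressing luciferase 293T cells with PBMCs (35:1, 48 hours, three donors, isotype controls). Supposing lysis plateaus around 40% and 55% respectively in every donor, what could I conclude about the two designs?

A higher plateau means more killing once further antibody stops helping, so this is a difference in maximal effect, with potency to be read separately from the EC50s. Each donor tests both constructs, so variation in NK cell numbers or CD16a genotype wouldn't explain a gap that runs the same way in all three.

Could the directly fused VHH simply be covering the CD16a site? CD16a binds the lower hinge and the top of CH2, whereas your VHH hangs from the end of CH3, roughly 6 to 7 nm away. A VHH is only about 4 nm long, and with no linker it has the least freedom to reach back. It can't plausibly cover that site, and 40% lysis above quiet isotype controls would itself indicate that the Fc is recruiting effectors.

What the 15 extra residues can change is how the molecule sits between the cells. With the VHH holding TIGIT, a flexible tether could make it easier to engage the target with both VHHs or to present the Fc at a useful angle. The curves won't separate those explanations, but you don't need them separated to rank the constructs.

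You could conclude that both designs mediate killing of TIGIT-expressing cells, and that the three-repeat linker gives greater maximal lysis in this assay, by about 15 percentage points. On this measure, it is the design to take forward.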